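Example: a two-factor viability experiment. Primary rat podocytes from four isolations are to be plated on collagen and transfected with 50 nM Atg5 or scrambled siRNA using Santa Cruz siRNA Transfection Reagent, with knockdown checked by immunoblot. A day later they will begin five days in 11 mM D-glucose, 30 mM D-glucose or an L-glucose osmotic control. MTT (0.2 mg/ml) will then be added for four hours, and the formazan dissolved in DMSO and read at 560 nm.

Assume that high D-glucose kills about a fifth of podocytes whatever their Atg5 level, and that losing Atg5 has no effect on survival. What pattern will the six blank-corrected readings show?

We can treat each reading as the number of living cells multiplied by the formazan each one makes, then ask what could change either term. Collagen, transfection reagent and DMSO are common to all six groups, so any toxicity or optical contribution should be shared. L-glucose supplies the osmotic load without being appreciably metabolised. Neither sugar reduces much MTT directly at culture pH, and matching blanks cover that small background.

The more serious question is whether extra D-glucose makes the survivors reduce more MTT, since the reaction depends on cellular NAD(P)H. To hide a loss of one fifth, each survivor would need to make 25% more formazan. But our baseline is already 11 mM, well above the half-saturation point of hexokinase, so we aren't comparing starved cells with fed ones. Provided the medium is renewed normally, extra substrate should add little. Five days of adaptation or hypertrophy could shift the size of the drop, but we have no particular reason to expect exact cancellation.

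Could Atg5 loss alter the signal without altering survival? Reduced autophagy can leave cells with more mitochondria, some of them damaged. However, much MTT reduction occurs outside mitochondria, and a partial, transient knockdown in well-fed cells is unlikely to move it by anything approaching a fifth. Dissolving the formazan in DMSO also makes its location within the cell largely irrelevant.

So if we set scrambled cells in 11 mM glucose to 100%, we expect roughly 100% in 11 mM, 80% in 30 mM D-glucose and 100% in the L-glucose control. The Atg5 row should show about the same three values. That gives us a D-glucose effect, with no appreciable siRNA effect or interaction. A parallel cell count would confirm that the lower signal represents lost cells.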